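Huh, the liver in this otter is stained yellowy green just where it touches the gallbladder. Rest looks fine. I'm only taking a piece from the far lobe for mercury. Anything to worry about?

No, that sounds like ordinary bile staining after death. Pigment seeps through the gallbladder wall and colours whatever it touches, and it is especially common in carcasses that have lain for a while or been frozen and thawed. It won't affect mercury in the far lobe, so go ahead and take your piece.

- Use a clean stainless steel blade and take about 10 to 20 g, or whatever your lab specifies, ideally from the same lobe in every otter.
- Sample before opening the gallbladder or gut, so that their contents stay off the tissue, and don't rinse the piece.
- Seal it in a labelled trace-metal-clean tube or polyethylene bag and freeze it at minus 20 °C or colder. Keep a second piece as a spare.
- Record the fresh weight and the carcass condition, because moisture loss raises wet-weight concentrations. Ask for moisture content too if you want to compare with dry-weight studies.

If you'd like to check, slice through the patch afterwards. Postmortem staining is shallow, with normal-textured liver underneath. I would only look further if the whole liver, gums or whites of the eyes were yellow, or the gallbladder and ducts were thickened, in which case photograph them and put a thin slice in 10% buffered formalin. Otherwise, "localised postmortem bile staining" is all your notes need.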